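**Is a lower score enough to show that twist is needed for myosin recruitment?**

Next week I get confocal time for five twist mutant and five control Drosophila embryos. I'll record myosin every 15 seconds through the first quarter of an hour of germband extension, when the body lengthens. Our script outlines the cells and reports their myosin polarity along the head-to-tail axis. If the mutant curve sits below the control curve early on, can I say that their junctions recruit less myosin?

**Best answer:** No, because that curve mixes strength with direction. Your script reports A·cos(2δ), where A is amplitude and δ is misalignment from the axis. A cell that is 30° off loses half its score while keeping all its myosin.

For roughly the first ten minutes of fly germband extension, alignment differences exaggerate the gap between controls and twist mutants. Unprojected amplitude shows no clear gap, although it briefly climbs slightly faster in controls. Not every lab gets the same result, so test it on your recordings.

Synchronise them to extension onset, omit pixels within 2 pixels of cell corners, and computationally unstretch elongated cells. Take the period-2 Fourier component of intensity around each outline, which gives A and the polarity angle. Do this cell by cell, before averaging. Then plot your old score, A, |δ| and the rate [A(t + 1 min) − A(t − 1 min)]/2 min, treating embryos as replicates.

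If the gap shrinks and |δ| differs, report an alignment effect with confidence intervals for A. If A or its rate differs, measure myosin density on back-to-belly junctions before claiming recruitment.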